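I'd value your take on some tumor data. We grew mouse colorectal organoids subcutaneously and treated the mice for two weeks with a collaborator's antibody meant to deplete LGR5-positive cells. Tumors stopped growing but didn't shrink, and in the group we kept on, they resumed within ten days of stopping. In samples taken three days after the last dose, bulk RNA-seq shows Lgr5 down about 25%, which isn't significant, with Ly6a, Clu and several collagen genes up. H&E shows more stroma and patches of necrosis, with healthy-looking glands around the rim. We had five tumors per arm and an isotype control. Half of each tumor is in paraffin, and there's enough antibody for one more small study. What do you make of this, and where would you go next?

This looks like real but reversible growth control, most likely with surviving cells adopting a regenerative state. Stasis followed by regrowth matches what happens after genetic Lgr5 ablation in colorectal tumors, and Ly6a and Clu fit that fetal-like program. However, you haven't yet shown that the antibody depletes its target.

I see three explanations for the small Lgr5 change. Cells may have been killed and replaced, as three days is enough for recovery to begin. Killing may have been incomplete, leaving positive cells in that healthy rim. Or the antibody may slow growth without selectively depleting them. Bulk RNA can't separate these, and extra stroma alone could explain a 25% drop, the collagens and some of the Ly6a and Clu.

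Go to the paraffin before spending any antibody. Run Lgr5 RNAscope, which is more dependable than LGR5 immunostaining, with Clu, a pan-cytokeratin stain and Ki67 on the same or adjacent sections. Score blind per viable epithelial area, separating rim from center. Lgr5-poor, Clu-rich glands would support depletion with a state switch. Plentiful Lgr5 means either escape or rapid recovery, while Clu confined to stroma weakens the plasticity argument. Also check whether Ascl2 and Smoc2 fall relative to epithelial genes in your existing data.

I'd use the remaining antibody for a short time course, collecting tumors 24 hours after the second dose, then three and seven days after it, with about four per point and matched isotype controls. Fix half of each and sort epithelial cells from the rest for qPCR. Avoid relying on LGR5 flow staining, since bound treatment antibody may mask the epitope.

Early loss followed by return would justify longer dosing or a combination, such as with irinotecan. If there's no early loss, look at tumor penetration and the killing mechanism first. Ask your collaborator now whether binding to mouse LGR5 is confirmed and whether killing needs immune effectors, which matters especially if your hosts are NSG.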